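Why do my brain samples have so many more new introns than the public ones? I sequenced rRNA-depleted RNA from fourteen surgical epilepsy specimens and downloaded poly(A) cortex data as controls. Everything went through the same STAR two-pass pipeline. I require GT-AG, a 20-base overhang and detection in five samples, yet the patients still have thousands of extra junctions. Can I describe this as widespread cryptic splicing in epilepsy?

An unspliced read from a repeat can align better in two pieces, on two nearby copies, than in one piece at its true origin. A polymorphism, editing event or sequencing error can tip the score. STAR then reports an intron, which can be GT-AG, have long overhangs and recur, so stricter thresholds will not fix it.

Your patient libraries contain much more intronic repeat RNA than your controls. In cortex, expect depletion to raise the affected share of spliced alignments roughly five- to eightfold without any disease.

Run EASTR on both groups' BAM files and on your GTF. It finds junctions whose two flanks align to each other, then checks how often those sequences, and the joined exon ends, occur in the genome. Remove what it flags, but don't simply mask repeats, because some repeat junctions are real.

Report the flagged fraction per group and count distinct junctions again. Flags mean probable artifacts, supported mainly by annotation agreement, so check that yours score poorly in SpliceAI. For whatever difference remains, get rRNA-depleted controls before invoking epilepsy.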